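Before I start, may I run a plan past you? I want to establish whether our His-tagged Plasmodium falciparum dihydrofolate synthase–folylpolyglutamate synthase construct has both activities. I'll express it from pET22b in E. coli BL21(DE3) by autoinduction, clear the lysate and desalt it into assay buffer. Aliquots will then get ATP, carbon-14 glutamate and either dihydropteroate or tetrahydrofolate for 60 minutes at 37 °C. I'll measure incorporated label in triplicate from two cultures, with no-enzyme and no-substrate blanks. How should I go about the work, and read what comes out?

The assay counts glutamate attached to a pteroate or folate by any enzyme in the tube. Desalting removes small molecules but keeps the proteins, so I have to ask what else in the lysate can do this. E. coli has its own bifunctional enzyme, FolC, which adds glutamate to both dihydropteroate and tetrahydrofolate. It is essential, so BL21(DE3) will certainly contain it.

Could your construct simply swamp it? Perhaps, since FolC isn't abundant, but Plasmodium proteins often express poorly or insolubly in E. coli, and an hour with radiolabel can reveal a small amount of enzyme. You could therefore see incorporation with both substrates even if your protein were inactive. Neither blank would expose that, because one lacks the host enzyme and the other lacks its substrate. A second culture would just reproduce it.

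I'd use the His tag before assaying. Check the soluble fraction by anti-His blot, purify on nickel resin with thorough imidazole washes, and ideally follow with size exclusion. Take an empty-pET22b culture through the same steps and assay the equivalent fractions. A catalytically dead ATP-site mutant, purified alongside, would be an even stronger control for host enzyme carried through.

Keep your existing blanks, add one without ATP, and protect the reduced substrates with fresh thiol and low light. Run a short time course at two enzyme concentrations so that you are comparing linear rates.

If both activities follow your protein through purification, scale with its amount and sit well above the control preparations, you can call the construct bifunctional. If only one does, you have evidence for that one, and I'd check the other substrate and its assay conditions before declaring the second absent. A clear excess over empty-vector lysate would be encouraging as a first screen, but incorporation in the lysate as currently planned would not establish either activity for your construct.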